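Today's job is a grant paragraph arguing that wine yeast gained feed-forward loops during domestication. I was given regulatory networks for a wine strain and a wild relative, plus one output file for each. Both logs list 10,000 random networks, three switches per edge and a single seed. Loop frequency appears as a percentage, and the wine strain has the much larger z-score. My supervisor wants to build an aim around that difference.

There is only one seed per strain, so I cannot tell a strain difference from variation between runs. Switching produces a chain of related networks. If the wine chain stayed among similar ones, its standard deviation could be too small and its z-score too large. Nobody knows how often this happens, so I'll test our files.

Each strain gets at least four fresh chains, with all counts retained. Within each strain I'll compare distributions, means, standard deviations and significance calls, lengthening the initial switching and the gaps between samples if they conflict. Continued conflict means writing "unresolved."

Those percentages matter too. They suggest concentration, or loops divided by all connected three-gene subgraphs. That can rise because other subgraphs become scarcer, even while loops decline. "Gained loops" concerns numbers, so I'll make counts primary and compute both.

Then I'll tabulate fold enrichment and empirical tail probabilities with their ranges over chains. Even stable z-scores would not establish an evolutionary gain, so the paragraph will present that as our hypothesis.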